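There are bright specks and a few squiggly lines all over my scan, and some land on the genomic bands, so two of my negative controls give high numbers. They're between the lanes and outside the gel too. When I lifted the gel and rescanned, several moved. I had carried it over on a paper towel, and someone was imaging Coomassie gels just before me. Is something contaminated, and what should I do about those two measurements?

This is almost certainly dust and lint on the gel and scanner glass, and your reactions are probably fine. Marks that lie outside the gel or move when you lift it cannot be labeled DNA. The squiggles are most likely paper towel fibers. The specks could be dust or residue from the previous user, since Coomassie fluoresces strongly in the 700 nm channel.

If you still have the gel, rescan it soon, before the bands diffuse:

- Scan the empty bed to see what is on the glass. Clean it with water, then an alcohol the manufacturer permits, using lint-free wipes, and repeat until the scan is blank.
- Wearing fresh powder-free gloves, rinse both faces of the gel with clean buffer in a tray that has never held Coomassie.
- Lay the gel on a little clean water, avoiding bubbles, and scan at the original settings.

Any spots that remain at the same place in the gel after rinsing are probably dust cast into the agarose. For future gels, rinse the flask, tray and comb, use filtered buffer, and cover the gel while it sets.

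Don't use the two current numbers. If the rescan is clean, requantify every lane from that image so the values are comparable. If a small speck persists, or you only have the old scans, measure an unobstructed strip of the band, using the same strip in every lane and checking that the background boxes are also clear. Where debris covers much of a band, exclude that measurement, record why, and keep the original image. Apply the same rule to treated samples, and repeat the experiment if you are left without a usable negative control.

I would only suspect the controls themselves if a smooth band spanning the lane remains too bright after cleaning. In that case, repeat them with fresh reagents alongside a reaction without polymerase. From now on, carry gels in a dedicated plastic tray.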